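On E. coli plasmids, changing the four-base assembly scar just upstream of a promoter can shift expression more than tenfold. Assuming that a promoter keeps its strength when moved can therefore leave you with a weak signal or failed circuit. Among MoClo fusion sites A, E, F and G, J23100 is weakest behind E and pBAD behind F, while pTet barely changes. Altered contact with RNA polymerase is a likely but unconfirmed explanation; the scar could instead affect cryptic binding sites or DNA structure.

When expression levels matter, insulate promoters with screened spacers, whatever the cause. Spacers merely designed to be neutral often agree in single reporters, yet can leave a circuit unreliable.

1. Set a target with a fluorescent reporter, such as a working construct's expression level or a tenfold induction ratio.
2. Choose a scar for screening. The promoter's worst is workable, though not shown to be better.
3. Insert 36 random bases between scar and promoter by inverse PCR and blunt ligation, using two phosphorylated primers, each with 18 degenerate bases at its 5' end.
4. Screen about two 96-well plates of clones per promoter by flow cytometry. Measure regulated promoters induced and uninduced, with their regulator present.
5. Retest and sequence matching clones, then treat each spacer and promoter as one part. Whether all matches insulate equally well isn't established. Give repeated promoters different spacers to avoid encouraging recombination.
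6. Insulate every promoter. Each improves circuit performance, even pTet.
7. Measure the final construct. Expect consistent function across gene orders, with induction ratios typically within twofold of the average.

To see whether you can skip screening, compare the same reporter in its original and intended positions, including the real upstream neighbor, in one backbone. Use triplicates and a nonfluorescent blank, and test regulated promoters induced and uninduced. This shows whether the move matters, but not why. If the shift is tolerable, try that arrangement without a spacer. Otherwise, screen spacers. Restoring the original scar may help, but DNA farther upstream can also matter. Either way, measure the final construct.

This guidance covers these three promoters and a same-strand inverter circuit on plasmids in one E. coli strain. It isn't established for other hosts, chromosomal constructs, opposing orientations or different downstream parts, so check those yourself. Skip screening if the promoter already works in its final construct. If only the scar changes among these four sites, also skip it for a standalone pTet reporter where small shifts are acceptable, or a yes-or-no J23100 marker that would stay clear after a twentyfold drop. Otherwise, screen spacers before building the circuit.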